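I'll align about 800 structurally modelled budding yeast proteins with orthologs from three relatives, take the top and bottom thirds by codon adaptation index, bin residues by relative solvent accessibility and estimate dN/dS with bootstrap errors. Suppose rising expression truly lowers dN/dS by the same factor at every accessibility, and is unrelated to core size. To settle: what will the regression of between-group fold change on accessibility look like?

Your cutoffs could matter if they changed the shape of the relationship as well as the size of the contrast. Under your assumption, though, dN/dS is an accessibility term multiplied by an expression term, and the accessibility term cancels in each bin's ratio. Because expression is unrelated to core size, buried and exposed bins draw on essentially the same mix of expression levels within each group. Using quarters or halves would raise or lower the line without tilting it.

The other question is whether substitutions run short or saturate. Each third holds about 270 proteins, or roughly 80,000 residues at 300 apiece, giving an average of 4,000 in each of 20 bins. At a rough 0.05 to 0.2 amino acid changes per residue across the tree, that is 200 to 800 changes per bin, and a counting error of about 5 to 10% on each ratio. Sparse, highly exposed bins will be noisier, but this is small beside a plausible twofold effect. Synonymous sites approach saturation first, yet with close relatives they remain estimable, and any bias should be similar across bins.

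You should see a horizontal line, with a slope indistinguishable from zero and an intercept equal to the fold difference between the groups, above one if you divide low expression by high. The absolute dN/dS gap will widen toward the surface as both rates rise, while the fold change stays constant.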